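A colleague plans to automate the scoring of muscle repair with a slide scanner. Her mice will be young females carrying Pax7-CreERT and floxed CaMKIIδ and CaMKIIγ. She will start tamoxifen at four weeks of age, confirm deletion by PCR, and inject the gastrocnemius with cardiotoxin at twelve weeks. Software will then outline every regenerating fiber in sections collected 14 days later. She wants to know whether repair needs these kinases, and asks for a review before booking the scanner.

The imaging is fine, but PCR cannot tell her whether the cells lack the kinase on the day of injury. Quiescent satellite cells can still contain CaMKII three months after tamoxifen. Her single injury might therefore underestimate its contribution, however many fibers she scores, and a longer wait is no guarantee.

She should begin with a few tamoxifen-treated knockouts and controls, injuring one leg and letting it regenerate. She should then sort satellite cells from each leg separately and measure both recombination and protein. The cells must be assayed fresh, as culture could itself reduce the signal. Poor recombination or an impure sort needs fixing before she interprets the protein.

If well-recombined cells retain CaMKII in the uninjured leg and lose it only in the regenerated one, the following schedule is worth piloting against her single injury.

1. Give intraperitoneal tamoxifen on six consecutive days from four weeks of age, then weekly until twelve weeks.
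2. At twelve weeks, inject the gastrocnemius with 10 µM cardiotoxin, placing 3 µl at each of ten sites.
3. Let the muscle regenerate for eight weeks.
4. In a separate cohort, confirm protein loss by western blot of satellite cells from that muscle. Measure fiber size and count Pax7-positive cells to catch any deficit left by the first repair.
5. Reinjure the same muscle in the remaining mice, and collect it for fiber cross-sectional area 14 days later.

Cre-negative floxed littermates and Cre-only mice should receive identical treatment. She should allow enough animals to detect an area deficit of about 10–15%. Fusion will have brought knockout nuclei into the fibers by then, so she cannot assign a deficit to satellite cells alone.

My recommendation is to book the cell sorter first and let the comparison between legs determine which schedule she pilots.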